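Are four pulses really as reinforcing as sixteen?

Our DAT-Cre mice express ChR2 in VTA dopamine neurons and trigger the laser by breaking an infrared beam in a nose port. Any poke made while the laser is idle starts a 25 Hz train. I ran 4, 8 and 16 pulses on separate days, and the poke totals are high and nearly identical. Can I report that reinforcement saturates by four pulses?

Best answer: Not yet. When stimulation is always available, even a modest train can keep a mouse poking as fast as it can move. Your plateau may be a movement limit.

Make the port ineffective for 1 s after each train ends, without signaling the pause. Strong trains tend to carry responding across that gap, while weak ones lose it.

Give one pulse count per session, in 10-minute blocks with lockouts of 0, 1, 3, 10 and 0 s. Recovery at the end argues against fatigue. Square-root the pokes from each block's last five minutes and test the within-mouse interaction of pulse count and lockout. Log unrewarded pokes during trains and pauses separately, so you can confirm that any advantage extends beyond the stimulation itself.

The 1 s value rests on limited lever data and labs disagree, so pilot it in your port. Three seconds can suppress mice at every train length, yet gradually trained rats can tolerate 20 s. Also try requiring 5–10 pokes per train. Such ratios can separate frequencies in rats, but may not separate durations, and heavier ones can collapse responding.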